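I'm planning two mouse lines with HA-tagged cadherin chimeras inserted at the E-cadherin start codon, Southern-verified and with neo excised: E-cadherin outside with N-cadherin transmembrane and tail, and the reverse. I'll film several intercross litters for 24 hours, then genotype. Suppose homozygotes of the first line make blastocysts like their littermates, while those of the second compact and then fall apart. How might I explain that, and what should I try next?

Reading a knock-in phenotype assumes that the inserted protein is the only version present. That holds in most later tissues, but your early embryos carry E-cadherin from their heterozygous mothers' oocytes. This can support compaction even in zygotic nulls, so compaction in your second line doesn't show that its chimera works. The informative stage comes afterwards, when the maternal supply no longer suffices. Since nulls fail then, it cannot explain your first line's normal blastocysts.

A domain swap also assumes comparable amounts of protein at the surface. Your alleles share a locus and start codon and have neo removed, so a large transcriptional difference is unlikely. Folding or trafficking could differ, but classical cadherins are modular, and the second chimera would need a substantial shortfall to fail on dose alone. Your shared HA tag lets you check this directly by comparing junctional staining in morulae before they deteriorate.

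The likeliest explanation is that trophectoderm formation or maintenance specifically needs the E-cadherin extracellular domain, while the N-cadherin transmembrane region and tail can substitute. That fits, because both tails bind the same catenins. The extracellular domain could provide better adhesion or support a survival signal through a receptor such as Igf1r or Egfr.

After the HA comparison, I would test adhesion by aggregation of cells expressing each chimera without endogenous E-cadherin, and stain embryos for ZO-1 and cleaved caspase-3. If adhesion is intact but outer cells die, examine receptor phosphorylation and try rescue with Igf1. Restored cavitation would point to a survival signalling defect.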